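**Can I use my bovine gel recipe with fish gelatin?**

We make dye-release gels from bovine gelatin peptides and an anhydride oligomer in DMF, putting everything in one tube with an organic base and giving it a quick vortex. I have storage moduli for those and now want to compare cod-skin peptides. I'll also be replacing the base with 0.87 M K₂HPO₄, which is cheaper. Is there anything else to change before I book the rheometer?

**Best answer:** Yes, change the mixing order. Concentrated phosphate forms a precipitate with gelatin peptides, and cross-linking before it redissolves gives weak, patchy gels that you might blame on the cod.

Add one volume of phosphate to four volumes of peptide. Mix well for 30 s or more, until completely clear. Only then add five volumes of oligomer, vortex for 5 s and cast immediately.

Clearing isn't established for every gelatin, so try a small tube of cod peptide and phosphate first. Make fresh bovine gels the same way for your comparison.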